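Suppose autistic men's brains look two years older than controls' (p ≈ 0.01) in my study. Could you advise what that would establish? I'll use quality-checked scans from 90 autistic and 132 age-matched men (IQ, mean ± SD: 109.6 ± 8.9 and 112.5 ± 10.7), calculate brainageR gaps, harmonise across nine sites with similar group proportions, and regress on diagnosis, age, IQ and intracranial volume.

The brainageR readout responds to patterns of tissue volume. Without an anatomical group difference, adjusted gaps should coincide unless something else systematically shifts the images or the regression.

IQ adjustment is one candidate, but the groups differ by only 2.9 points and overlap extensively. Creating two years would require a slope near 0.7 years per IQ point, or seven years per standard deviation, which is implausibly steep. A rough, generous slope of 0.1 would move the estimate by only 0.3 years.

Scanner differences and motion can also mimic older anatomy by changing apparent grey matter volume. Similar group proportions and harmonisation largely remove the scanner explanation. Subtle motion can survive quality checks, but it would need to differ substantially between groups to supply the whole effect, and nothing given indicates that.

The result would therefore support a modestly higher average brain age gap in autistic men like these, about two years with a rough 95% interval of 0.5–3.5, which IQ adjustment is very unlikely to have created. It would not establish accelerated ageing, since a stable developmental difference could give the same signal, nor would it automatically extend to women or people with intellectual disability.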